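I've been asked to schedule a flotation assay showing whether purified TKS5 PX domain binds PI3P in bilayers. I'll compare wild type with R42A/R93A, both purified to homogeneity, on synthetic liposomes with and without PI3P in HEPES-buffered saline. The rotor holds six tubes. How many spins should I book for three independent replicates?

My negative control changes two residues to remove one activity. Such changes can disable a second activity, whose contribution is then credited to the first. In cells this mutant does just that: R42A removes detectable lipid binding, while R93A removes MT1-MMP association and, with it, endosomal recruitment. There I'd need single mutants and partner assays.

But that error requires a protein partner on the membrane. My tubes contain only the domain, lipids and buffer, so there is no MT1-MMP association to lose. Any PI3P-dependent flotation reflects lipid binding.

The double mutant will do. Four conditions fit in one balanced run, so I'll book three spins, make fresh liposomes for each, and compare the fractions of protein that float.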